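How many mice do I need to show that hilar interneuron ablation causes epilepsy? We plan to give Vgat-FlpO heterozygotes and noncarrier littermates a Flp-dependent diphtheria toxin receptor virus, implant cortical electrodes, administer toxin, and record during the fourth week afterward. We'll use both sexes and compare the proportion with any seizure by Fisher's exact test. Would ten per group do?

**Best answer**

Before calculating power, notice that your treatment always comes bundled with an engineered genotype. Laboratory lines can harbour defects unrelated to their intended use, and replication only measures the resulting bias more precisely. An old yeast deletion host, for example, can cap growth, possibly through rearranged chromosomes, making very different enzymes look equal however many cultures you run.

Your host is the driver mouse, and its contribution would land entirely in the ablation column. You could get a significant result even if ablation did nothing.

Vgat-FlpO heterozygotes can seize spontaneously with just the virus injection and implant, perhaps more than half of them. That rests on one colony, with reduced inhibition a possible reason. By week four, ablated rates may be only modestly higher.

So calculate numbers for randomized carriers given toxin or saline, plus reporter carriers given toxin, and use change in frequency as the outcome. Allow two weeks' recovery and at least a week of baseline. Extend it for rare seizures: at 0.1 daily, a week misses them about half the time. Record through ablation and four weeks onward. Use pilot carriers to estimate how much the change varies between mice, and size the groups from that.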